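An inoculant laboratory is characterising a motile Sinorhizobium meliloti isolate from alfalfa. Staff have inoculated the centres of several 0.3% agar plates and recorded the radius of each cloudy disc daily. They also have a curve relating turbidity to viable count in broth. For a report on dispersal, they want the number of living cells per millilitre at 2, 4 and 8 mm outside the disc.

Start with what makes a disc visible. Its edge lies where scattering by cells becomes distinguishable from scattering by the gel. Call the density there C₀. A tempting model is C(x) = C₀ exp(−x/L), with C₀ taken from broth and the decay length L inferred from the front's speed.

Neither input is secure. Thin, hazy agar can hide many cells, making C₀ higher than assumed. A motile minority may also swim ahead without growing to full density, so front speed need not determine L. With Bradyrhizobium diazoefficiens, clear agar 4 mm out can hold around 10⁷ CFU/ml, about 100 times such a prediction. That figure comes from one strain, and this isolate needs its own measurement.

A direct count requires neither assumption. If agar contains C CFU/ml, a volume v plated at total dilution D yields an average of N = CvD colonies. Hence C = N/(vD). Obtain N as follows.

1. Mark the centre, the edge, the three requested distances and several points farther out. Sample from the outside inward with fresh tips. Take the blank from a separate uninoculated plate, because clear agar on the test plate may be populated.
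2. Add 100 µl of each sample to 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex again. This is already the 10⁻¹ dilution.
3. Plate triplicate 20 µl drops at 10⁻² to 10⁻⁶, extending to 10⁻⁸ for cloudy agar. A density of 10⁷ would give about 20 colonies per drop at 10⁻⁴, but an uncountable 2,000 at 10⁻².
4. Incubate until colonies are countable, average the drops and calculate C.
5. Extend the pilot outward until counts reach the detection limit, then narrow the dilution range for repeats.

Report each distance separately, since one point cannot establish the profile. Before rejecting a high outer count as carryover, look for fluorescently tagged cells there by microscopy.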